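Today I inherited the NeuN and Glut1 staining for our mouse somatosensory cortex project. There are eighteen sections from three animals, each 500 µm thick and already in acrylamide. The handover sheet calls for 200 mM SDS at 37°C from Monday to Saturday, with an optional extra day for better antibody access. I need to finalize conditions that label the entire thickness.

Monday to Saturday is five days, which worries me. I'd expect the best labeling after one or two, with depth already shrinking at three, probably from epitope damage. Experience elsewhere is mixed, so I'll verify that here.

I'll split each animal's sections among one, two and three days, stain for 20 hours, and hold imaging settings constant. For each antibody, I'll plot mean intensity inside the segmented mask minus mean intensity outside against depth. The deepest half-maximum wins, unless it comes with dim staining. Transparency won't enter into my decision.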